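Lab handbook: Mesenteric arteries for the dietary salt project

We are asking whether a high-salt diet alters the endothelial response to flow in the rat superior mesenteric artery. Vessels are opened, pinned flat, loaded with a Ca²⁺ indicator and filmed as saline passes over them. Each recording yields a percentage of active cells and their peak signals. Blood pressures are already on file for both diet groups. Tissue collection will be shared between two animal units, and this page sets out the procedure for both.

1. Ask both units to use rising CO₂ at the approved fill rate, followed by approved confirmation of death, such as femoral exsanguination. This step matters most. Some pentobarbital products leave rat carotid endothelium almost unresponsive to flow, even after dissection, loading and rinsing. Giving every rat the same injection could therefore hide a dietary effect completely.

2. Write down the killing method and every drug administered. For pentobarbital, copy the brand, manufacturer, batch and excipients from the packaging. The generic name and dose are insufficient, because Pentoject suppresses the response and Euthatal does not.

3. If a unit must use pentobarbital, compare its product with CO₂ in a few normal-diet rats before collecting project tissue. Accept it only if flow responses are preserved, and repeat after any product change. The warning comes from a single laboratory and has not been established for mesenteric vessels, so this is how we learn whether it applies to ours.

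4. Make fresh physiological saline with 5 mM glucose and 2 mM pyruvate. Leaving out pyruvate can cost about a quarter of the peak flow signal.

5. Start with agonist-free flow at 2–2.5 dyn/cm². Calculate shear as 6ηQ/(wh²), where η is viscosity in poise, Q is flow in cm³/s, w is channel width in cm and h is the fluid gap above the cells in cm. Repeat after 20 minutes to check stability. Almost all carotid cells respond under these conditions, but we must establish our own mesenteric baseline.

6. Give 100 nM acetylcholine as a separate challenge, and enter both response percentages. Acetylcholine alone cannot clear a preparation, because it seems to bypass the step at which flow releases the endothelium's own acetylcholine.

7. Investigate failures before attributing them to salt. When neither stimulus works, look for damage or weak loading. When only acetylcholine works, verify perfusion and consult the drug record.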